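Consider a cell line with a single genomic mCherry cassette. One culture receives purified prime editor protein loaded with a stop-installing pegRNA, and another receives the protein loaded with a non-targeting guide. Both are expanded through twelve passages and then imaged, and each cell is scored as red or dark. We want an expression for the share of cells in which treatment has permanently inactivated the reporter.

Let c be the chance that a control cell appears red, and f the share permanently inactivated. The treated red fraction is then r = c(1 − f)s, where s allows for temporary suppression. While editor is present, its nickase can lower protein without editing, so s must be estimated using the same pegRNA and a nickase without reverse transcriptase. Here, a single dose of protein was followed by twelve passages, so no editor remains and s = 1. Rearranging gives the usual expression, f = 1 − r/c, which we can apply directly.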